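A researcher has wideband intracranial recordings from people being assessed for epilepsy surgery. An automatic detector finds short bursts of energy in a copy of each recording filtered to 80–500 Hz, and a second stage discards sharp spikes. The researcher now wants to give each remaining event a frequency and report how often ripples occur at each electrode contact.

Question 1. Most people would first take each filtered event's spectral peak. Why is that unreliable?

Answer. Short bursts have broad spectra, so strong gamma can trigger detection while the filter conceals its true peak.

Question 2. Doesn't discarding spikes remove those events?

Answer. No, because they are real oscillations. They may form roughly a fifth of detections, although evidence is limited and you should measure your own share.

Question 3. What should the researcher do?

Answer. Locate peaks in the unfiltered signal, searching about 60–500 Hz after handling mains noise, and tally those under 80 Hz separately.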